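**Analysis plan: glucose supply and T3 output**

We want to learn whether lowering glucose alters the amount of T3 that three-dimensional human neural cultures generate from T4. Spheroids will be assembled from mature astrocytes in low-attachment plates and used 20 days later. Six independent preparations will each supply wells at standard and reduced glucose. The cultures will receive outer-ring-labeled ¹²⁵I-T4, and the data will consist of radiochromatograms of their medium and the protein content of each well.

The primary outcome will be the rate at which T3 accumulates in the medium. That readout can be falsely negative in precursor-rich cerebral organoids, which may keep or degrade the T3 they form and therefore need a sonicate assay. These spheroids have a similar shape and time in culture, but they consist of mature astrocytes, which export T3. The usual live-culture measurement therefore applies.

1. Tracer will be purified on LH-20 on the day of dosing. Both glucose groups will receive the same total T4 concentration, volume and protein supplements.
2. Spheroids will be matched for age and size, and wells will be assigned to groups at random. Each glucose level will have its own cell-free blanks.
3. Separate wells will be sampled at 6, 12 and 24 hours, so that sampling does not alter the remaining volume. A pilot will confirm that these times give linear accumulation with less than 20% of the T4 used, and they will be shortened if necessary.
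4. Each medium sample will be mixed with two volumes of cold methanol and centrifuged. The supernatant will be diluted with 20 mM ammonium acetate and chromatographed. The spheroids will be washed and assayed for protein.
5. We will integrate every labeled peak and subtract the matching blank's fractions. Iodide and T3 should increase roughly in step, and any T2 or reverse T3 will be reported as evidence of competing metabolism.
6. Output will equal 2 × net T3 fraction × pmol T4 supplied ÷ (mg protein × hours). The multiplier corrects for conversions that remove the radioactive iodine.
7. Wells will be averaged to give one rate per preparation at each glucose level. The six pairs will be compared by a paired t test, with the mean difference and its confidence interval reported.

We will interpret the result as the effect of glucose on net T3 release from living spheroids, which includes any effect on hormone transport.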